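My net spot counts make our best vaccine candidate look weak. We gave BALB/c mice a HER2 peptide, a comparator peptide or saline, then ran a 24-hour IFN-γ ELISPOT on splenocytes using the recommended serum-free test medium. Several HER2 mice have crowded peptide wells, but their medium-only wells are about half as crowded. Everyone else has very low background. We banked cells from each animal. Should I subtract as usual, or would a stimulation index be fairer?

Retest the banked cells in two media before choosing a calculation. A serum-free product may still contain albumin or other proteins, and an immunogen can prime cells that respond to one of them. This can affect a single group, or just some of its members, while the rest of the plate looks perfect.

If the same cells respond to medium and peptide, subtraction discards real responders. A ratio suffers from the inflated background too, and there is no general correction factor.

1. Supplement base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and normal amounts of sodium pyruvate and penicillin-streptomycin. Do not add serum, albumin or a serum substitute.
2. Thaw samples from all three groups. Put half of each into RPMI and half into your test medium. You need that second half to show that the background survives freezing.
3. Plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, using peptides at 20 µg/mL. Keep the RPMI arm entirely in RPMI, including peptide dilutions and top-ups. Incubate for no more than 24 hours.
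4. For every mouse, compare the two backgrounds and the two specific responses, defined as matching-peptide spots minus no-peptide spots.

The telling outcome is high background in test medium, little in RPMI, and a preserved specific response. In that event, describe the background as medium-dependent and use RPMI data for all groups. Losing the specific response as well calls for a look at viability and a positive control. If both media give high background, ongoing activation in the animals gains credibility but is not established. A negative IFN-γ ELISA on no-peptide supernatant from RPMI cultures would be a further clue pointing to the medium.

The evidence behind this advice is narrow, and cross-reactivity is only the suspected mechanism. Test protein-free RPMI separately before using it for longer cultures or other cells.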